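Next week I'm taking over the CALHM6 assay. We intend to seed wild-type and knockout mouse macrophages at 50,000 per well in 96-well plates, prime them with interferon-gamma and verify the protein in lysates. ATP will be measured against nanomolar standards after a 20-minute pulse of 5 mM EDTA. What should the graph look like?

We're treating "expressed" as though it meant "in position". But cells can hold a completed protein at an intermediate stop until conditions change, and testing it then understates its ability. In leaf cells left in darkness, a chloroplast protein can sit in the organelle's fluid and join its internal membranes only in light, probably because insertion needs a proton gradient.

CALHM6 probably waits too, in its case for activation to bring it to the plasma membrane. The lysate won't reveal that. I'd get two bars of about equal height, and be tempted to write the channel off.

Those level bars are what a short calcium-free pulse gives with CALHM6, induced or not, although the method suits CALHM1. To see a gap, I should skip priming and leave the calcium alone. I'll add poly(I:C) at 50 µg/ml and LPS at 100 ng/ml together with 1 mM ARL 67156 against ATP breakdown, keep that medium on for three hours, and plot each genotype's increase over wells given only the inhibitor.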